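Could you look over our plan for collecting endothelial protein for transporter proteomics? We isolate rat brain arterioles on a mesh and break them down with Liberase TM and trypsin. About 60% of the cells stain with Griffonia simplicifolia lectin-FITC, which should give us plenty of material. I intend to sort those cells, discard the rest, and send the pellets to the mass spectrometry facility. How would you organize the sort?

Sort live CD31-positive, CD11b-negative cells, because your current gate would probably send smooth muscle to the facility and endothelium to waste. Despite marking endothelium in mouse brain, this lectin binds the muscle cells in rat arteriole digests like yours and spares the CD31-positive cells. Budget for roughly half the cells you expected, or fewer. Findings vary between groups, so first test a small sample with lectin-FITC plus anti-CD31-PE. If the stains separate, treat your 60% as presumptive smooth muscle. If they overlap substantially, the lectin alone cannot define that fraction.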